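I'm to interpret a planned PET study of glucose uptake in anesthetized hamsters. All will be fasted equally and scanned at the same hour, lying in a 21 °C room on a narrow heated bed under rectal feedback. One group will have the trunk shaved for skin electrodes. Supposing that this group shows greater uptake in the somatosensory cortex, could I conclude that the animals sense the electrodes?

Feeding differences are the obvious worry, but the matched fast takes care of them. What bothers me is that one strip of contact has to repay the whole body's heat loss. Remove insulation from such a system, and the controller must push more heat through that strip to keep its reading unchanged.

Shaved hamsters will lose more heat and have no fur between belly and bed. I suspect that their skin will be hotter, so I could credit the electrodes with a response to heating.

I couldn't conclude it yet. In mice, floor heating alone can mean a noxious 44–47 °C below and about 35 °C on the back, despite a normal core. For hamsters I need measurements, so I'll put calibrated probes under both groups, directly over the heating element. Above about 39 °C, I'll warm the enclosure toward core temperature and confirm that the contact cools before comparing uptake.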